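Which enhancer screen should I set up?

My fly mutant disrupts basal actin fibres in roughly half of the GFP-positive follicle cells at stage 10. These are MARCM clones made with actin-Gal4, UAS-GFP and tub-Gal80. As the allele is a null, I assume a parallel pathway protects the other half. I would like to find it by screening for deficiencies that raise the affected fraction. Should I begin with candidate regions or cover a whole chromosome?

Best answer: Remeasure stage 10 penetrance with a Gal4-independent marker, such as loss of ubiquitin-driven nuclear RFP, before screening anything. From stage 6, non-mutant cells can turn green, probably because actin-Gal4 overwhelms Gal80, so your protected half may not be mutant. Evidence for this is thin, so check matched flies lacking FLP.

Separate ovarioles gently with needles and pipette only after fixing, because damage also erases markers and staining in healthy-looking cells. Look for twin spots, and inspect identically handled ovaries that cannot form clones. Screen only if unaffected mutant cells remain.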